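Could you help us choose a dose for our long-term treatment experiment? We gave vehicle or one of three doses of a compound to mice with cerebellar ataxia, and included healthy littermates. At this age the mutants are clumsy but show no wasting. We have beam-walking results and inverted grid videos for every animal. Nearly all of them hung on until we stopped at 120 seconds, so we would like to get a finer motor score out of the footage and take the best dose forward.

Most people would first count every loss of paw contact as an error and pick the dose with the fewest. That could select your least effective dose. Healthy mice clamber around and sometimes swing from their forelimbs, whereas ataxic mice keep their hindpaws anchored, probably because they cannot spare the support. A compound that restores coordination could therefore increase your supposed errors.

I would proceed as follows.

1. Code the videos so that the scorer knows neither genotype nor dose.
2. Fix the definitions on coded pilot clips. Try about 1 s as the shortest pause, because a 3 s minimum could miss many of the stops.
3. Count hindlimb releases, meaning that the hindpaws leave the grid while the forepaws hold. Provisionally interpret an increase as improvement, and keep this count out of every error total. This step matters most to your ranking.
4. Tally clear missed grasps and grip losses leading directly to falls separately. Give forelimb releases their own column, with no assumed direction.
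5. Count motionless episodes and add up their duration, interpreting increases as worse function.
6. Report latency and the number reaching 120 s. Times near that ceiling cannot demonstrate recovery. If hang times differ, divide counts and immobile time by time on the grid.
7. Calculate Spearman correlations with beam performance within each genotype, checking that dose differences are not creating the association. Releases should accompany fewer missteps, and immobility should accompany slower crossings or more slips. If releases go with poor crossings or early falls, reconsider them as failures.
8. Once the directions hold, favour the tolerated dose that moves releases up and immobility down from vehicle levels towards healthy levels.

Evidence for this scoring is narrow, and the releases have not been shown to be voluntary. A compound that alters fatigue or exploration could also shift these scores, so look for agreement from the beam before committing.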